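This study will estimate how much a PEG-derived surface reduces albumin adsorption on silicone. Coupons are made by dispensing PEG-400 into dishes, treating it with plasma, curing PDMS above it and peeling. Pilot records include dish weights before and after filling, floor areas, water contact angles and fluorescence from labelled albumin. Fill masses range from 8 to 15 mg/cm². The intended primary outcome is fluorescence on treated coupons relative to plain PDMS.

Coating transfer will be verified before adsorption is compared. The pilot fills correspond to roughly 70–130 μm of liquid. Above about 50 μm, the skin generally fails, probably for lack of floor support beneath its wrinkles, so both groups could be bare silicone.

New dishes will be activated, weighed, flooded and vacuum-drained while inverted, until reweighing shows 2.2–3.4 mg/cm², equivalent to 20–30 μm. Plasma treatment and casting will follow. Batches with angles near 115° will be reported as fabrication failures. The albumin ratio will be calculated from batches showing strong wetting and PEG infrared bands after rinsing.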